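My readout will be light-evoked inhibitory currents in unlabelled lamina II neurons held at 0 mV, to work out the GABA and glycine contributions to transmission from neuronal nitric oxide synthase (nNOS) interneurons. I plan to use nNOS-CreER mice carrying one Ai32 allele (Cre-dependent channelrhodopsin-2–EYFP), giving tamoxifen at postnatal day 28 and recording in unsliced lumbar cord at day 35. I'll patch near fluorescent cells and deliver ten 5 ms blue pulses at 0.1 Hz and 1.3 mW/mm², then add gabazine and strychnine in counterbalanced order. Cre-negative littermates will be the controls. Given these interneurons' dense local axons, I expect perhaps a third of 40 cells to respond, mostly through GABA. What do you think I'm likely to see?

Holding at 0 mV should minimise glutamatergic currents and reveal outward inhibitory ones, assuming a low-chloride internal. Pulses ten seconds apart should cause little depression, and counterbalancing handles antagonist order. Cre-negative littermates cover light artefacts, though they cannot show that stimulation works. Dense local axons make connections plausible, but a third of cells will respond only if the light actually fires those axons or their somata.

So how much channelrhodopsin will there be? Tamoxifen at day 28 leaves seven days for recombination, expression and delivery to the membrane. Recombination takes up the first day or more, and the protein then accumulates from a single Ai32 copy. I expect levels well short of their plateau, in only the fraction of nNOS cells that recombined. Visible EYFP shows expression without showing that the photocurrent reaches threshold.

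Could the light compensate? At 1.3 mW/mm², it is only around the half-activation level for channelrhodopsin-2 before any tissue losses. Lamina II is superficial, but in unsliced cord at five weeks, blue light must cross overlying tissue that includes strongly scattering myelinated fibres. Dim light also opens the channels slowly, so a 5 ms pulse may end before the current peaks.

High input resistance works in these small neurons' favour, but a brief pulse is limited mainly by charge. For illustration, 20 pA for 5 ms into 30 pF gives only about 3 mV, whereas a 20 mV depolarisation needs at least 120 pA. I doubt that sparse channels under attenuated light will reliably supply that. Preserving connections in the intact cord does not help if the presynaptic cells stay silent.

I therefore expect few or no light-evoked inhibitory currents, well below the hoped-for 13 or so of 40, with Cre-positive cords possibly resembling controls. Any responses may well be mainly GABAergic, but there would probably be too few to apportion the transmitters, and failures would say little about connectivity.

I would extend the interval after tamoxifen to three or four weeks. Before collecting the 40 cells, I would then record cell-attached from EYFP-positive neurons in the same preparation, raising the light intensity until each pulse reliably evokes a spike.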